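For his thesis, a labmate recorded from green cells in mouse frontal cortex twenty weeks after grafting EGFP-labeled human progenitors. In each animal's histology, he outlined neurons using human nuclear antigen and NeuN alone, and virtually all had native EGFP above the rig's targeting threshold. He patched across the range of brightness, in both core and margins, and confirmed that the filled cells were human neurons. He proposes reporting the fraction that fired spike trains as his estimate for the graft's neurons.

The telling detail is that virtually every independently identified human neuron was bright enough to patch at the age of recording. Targeting by fluorescence becomes misleading when a reporter shuts off during differentiation, leaving a hidden population that may be more mature than the visible one. His grafts have no appreciable hidden population. The outlines were drawn without reference to EGFP, and the signal was unamplified, so the histology reflects what was available to his pipette.

I told him to proceed as planned. For each mouse, he should divide the neurons that fired trains by all the confirmed neurons that passed his recording criteria, using the same current steps throughout. He should then summarize across mice and show the uncertainty. Neither an adjustment nor an extra series of recordings from dark cells is needed.

A sentence in the methods giving the labeling coverage will let readers see why green cells represent these grafts. His estimate stands as a description of neuronal firing at twenty weeks.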